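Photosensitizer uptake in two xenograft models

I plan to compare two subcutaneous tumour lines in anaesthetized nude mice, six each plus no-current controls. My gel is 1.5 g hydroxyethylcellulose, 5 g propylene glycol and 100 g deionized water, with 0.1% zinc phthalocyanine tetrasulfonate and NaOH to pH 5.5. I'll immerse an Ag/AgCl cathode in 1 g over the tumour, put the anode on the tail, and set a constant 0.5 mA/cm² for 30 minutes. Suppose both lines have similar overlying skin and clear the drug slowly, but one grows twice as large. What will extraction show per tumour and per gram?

Expect roughly the same amount of photosensitizer per tumour in both lines, and therefore about half as much per gram in the line that grows twice as large. Both should contain considerably more than their no-current controls, because this large, highly charged molecule crosses skin poorly on its own.

Delivery is governed mainly by the charge passed and the fraction carried by the drug. With the same gel, contact area, current and time, and similar skin, about the same amount should enter beneath each chamber. Tumour mass has little influence on that step. Provided the chamber sits over the tumour in both cases, and with little clearance during the half hour, the larger tumour simply adds more tissue to the denominator.

One might wonder whether a gel made with deionized water and no added salt can carry the current. It would have to be resistive enough to push the supply to its voltage limit. However, the drug is itself an electrolyte, at roughly 1 mM with about 4 mM of counterions, giving a conductivity of a few tenths of a millisiemens per centimetre. Across a few millimetres of gel, 0.5 mA/cm² then needs only around a volt, which is easily within the range of an ordinary iontophoresis supply. The Ag/AgCl cathode also releases chloride as it runs, so conductivity rises. The set current should hold, and adding salt would only introduce more anions to compete with the drug.

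Report both total drug and drug per gram, along with tumour mass. The per-gram figure averages over tissue that will be richest in drug near the skin, and a twofold lower value in the larger line is what size alone predicts. It would not indicate that those cells are worse at taking up the photosensitizer.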